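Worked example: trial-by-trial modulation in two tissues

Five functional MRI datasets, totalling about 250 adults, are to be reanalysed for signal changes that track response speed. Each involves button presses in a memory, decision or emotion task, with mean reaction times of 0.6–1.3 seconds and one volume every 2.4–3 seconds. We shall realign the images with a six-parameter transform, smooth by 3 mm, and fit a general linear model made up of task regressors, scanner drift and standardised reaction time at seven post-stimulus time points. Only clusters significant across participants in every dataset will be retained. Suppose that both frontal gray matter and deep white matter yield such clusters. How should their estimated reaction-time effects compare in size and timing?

Each coefficient measures signal change per standard deviation of reaction time. Both tissues share the same trials, so that scale cancels in the comparison. Their blood supply does not cancel. White matter has roughly a quarter to a half of gray matter's blood flow and volume, and its vessels, fed by long penetrating arteries, respond more sluggishly. Fitting seven separate time points accommodates this, whereas a fixed cortical response shape would have penalised white matter.

Head movement might not cancel either, since realignment leaves residual intensity changes, and an artifact trivial in cortex could rival a weak white matter signal. To create these clusters, however, movement would have to track reaction time with a consistent sign and location across participants and five datasets. Motion artifacts are strongest at tissue boundaries and usually appear promptly, while deep white matter is fairly uniform. Motion is therefore an unlikely main explanation, particularly for a smooth response peaking many seconds after the press. Refitting with motion regressors would be a simple check.

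Contamination from gray matter is also possible, but 3 mm smoothing carries very little signal a centimetre into white matter. It matters mainly at cluster margins, and would produce a diluted copy of the cortical time course with no added delay.

The white matter effects should thus be much smaller and somewhat later. In frontal gray matter, slower trials should produce more signal, peaking roughly 5–8 seconds after the stimulus, perhaps after a brief negative coefficient reflecting a later onset. White matter effects should be roughly a tenth to a third as large, broader, and delayed by a few seconds, or about one or two volumes. The coarse sampling makes that lag approximate, and the vascular differences mean that neither size nor delay translates directly into a difference in neural activity.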